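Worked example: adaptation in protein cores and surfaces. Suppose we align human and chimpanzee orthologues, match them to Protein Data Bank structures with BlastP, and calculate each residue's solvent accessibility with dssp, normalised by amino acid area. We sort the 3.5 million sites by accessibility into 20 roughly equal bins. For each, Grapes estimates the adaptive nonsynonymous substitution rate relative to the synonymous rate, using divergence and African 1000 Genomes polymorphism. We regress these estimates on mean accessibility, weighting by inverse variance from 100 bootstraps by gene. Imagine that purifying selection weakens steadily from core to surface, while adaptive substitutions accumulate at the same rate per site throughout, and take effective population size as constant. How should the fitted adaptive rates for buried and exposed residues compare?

The obvious expectation is that buried and exposed residues will have the same fitted adaptive rate. Total dN/dS rises towards the surface because more neutral and mildly harmful changes fix there. Grapes estimates that nonadaptive part from each bin's own polymorphism and subtracts it, and with constant population size, present polymorphism is a fair guide to past constraint.

Could sorting the sites into bins manufacture a trend? Averaging removes scatter, so it can make an existing relationship look much tighter than it is for individual residues. To create a slope, though, the bins would have to be chosen using the outcome, or be so sparse that the fits became biased. Here they are defined by structure, without reference to substitution counts, and each holds about 175,000 sites, enough for roughly hundreds of substitutions and polymorphisms. The estimates will differ in precision, which the bootstrap and weighting allow for. Averaging a rate that is the same everywhere returns that same rate, wherever the boundaries fall.

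For illustration, a core bin might have dN/dS of 0.15 with a nonadaptive part of 0.10, and a surface bin 0.40 with 0.35. Both leave 0.05, although the adaptive proportion of substitutions falls from a third to an eighth.

The expectation holds. Buried and exposed residues should have equal fitted adaptive rates within sampling error, with the 20 points scattered around a flat line.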